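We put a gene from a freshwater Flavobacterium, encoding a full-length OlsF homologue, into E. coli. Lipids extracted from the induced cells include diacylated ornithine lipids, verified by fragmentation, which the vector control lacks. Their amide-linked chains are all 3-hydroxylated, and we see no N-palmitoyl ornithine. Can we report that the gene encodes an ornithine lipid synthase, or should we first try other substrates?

Yes, you can report that. Lysate assays with ATP, magnesium and both plain and hydroxy fatty acids matter for GH3-like adenylating candidates, which need free fatty acid and can look inactive inside E. coli. OlsF instead draws on acyl-ACP, which the living host provides, so your experiment is the appropriate test. Hydroxylated amide chains are just what it should produce, and the missing palmitoyl compound is no concern. Present the chromatograms and fragment spectra beside the vector control, noting that chain lengths may differ in the native organism.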